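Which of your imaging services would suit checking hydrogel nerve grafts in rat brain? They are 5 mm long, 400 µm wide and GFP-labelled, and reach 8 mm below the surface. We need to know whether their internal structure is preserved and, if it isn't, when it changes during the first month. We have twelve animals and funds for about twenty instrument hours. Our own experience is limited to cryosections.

Light-sheet imaging of cleared tissue suits this best, because it shows the whole graft without sectioning artefacts. Two-photon imaging cannot reach 8 mm, and MRI would show position but not fibres.

- Perfuse three rats each on days 0, 7, 14 and 28. Day 0 separates surgical damage from later change.
- Trim to 3 mm slabs containing the graft, and allow three weeks for far-red anti-GFP staining and clearing.
- Budget three hours for a pilot, twelve for imaging and five for confocal detail or repeats.

Test aqueous clearing on a spare graft first, measuring it before and after, since hydrogels can shrink or swell. If it distorts, use confocal imaging of longitudinal cryosections, with an unimplanted graft for comparison.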